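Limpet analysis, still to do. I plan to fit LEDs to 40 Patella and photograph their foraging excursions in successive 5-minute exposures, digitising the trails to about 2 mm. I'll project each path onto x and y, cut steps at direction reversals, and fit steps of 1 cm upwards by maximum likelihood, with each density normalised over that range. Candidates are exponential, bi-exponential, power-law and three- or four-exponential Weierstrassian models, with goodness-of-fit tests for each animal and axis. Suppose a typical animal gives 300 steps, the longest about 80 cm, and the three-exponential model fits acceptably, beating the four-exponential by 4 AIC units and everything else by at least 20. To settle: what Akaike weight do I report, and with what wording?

If this result later proved wrong despite acceptable fits, I would first look at how the steps were made, because goodness-of-fit tests cannot see errors shared by every model's input. Digitising jitter can create false reversals, and cutting trails at exposure boundaries would shorten long steps. However, your 1 cm threshold is five times the digitising precision, and the densities are normalised accordingly. Jitter could still split some steps running nearly perpendicular to an axis, but it is unlikely to manufacture a 20-unit advantage. Provided you join successive exposures before cutting steps, I would expect the ranking to hold.

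The other place is the four-exponential fit. If rates and proportions are free, it contains the three-exponential model and has two extra parameters, so a gap of 4 means the likelihoods are essentially identical. An optimiser stuck on the simpler solution could produce that, and it would need to have missed more than 2 log-likelihood units to reverse the order. Multiple starting values will check this, but a redundant fourth component is unsurprising with 300 steps spanning under two decades. In that case, the weight is at the ceiling set by the parameter penalty, so it should not be read as lukewarm support.

The relative likelihoods are 1, exp(−2) = 0.135, and at most exp(−10) for each remaining model, so report a weight of 0.88. You could write: "For this animal and axis, the three-exponential Weierstrassian model was the best supported of the five candidates (Akaike weight 0.88) and fitted projected steps of at least 1 cm adequately. The four-exponential model received less support (ΔAIC = 4, weight 0.12), and all others negligible support (ΔAIC ≥ 20)." Give weights separately for each animal and axis, and describe them as relative support within this set, which does not by itself establish a movement mechanism.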